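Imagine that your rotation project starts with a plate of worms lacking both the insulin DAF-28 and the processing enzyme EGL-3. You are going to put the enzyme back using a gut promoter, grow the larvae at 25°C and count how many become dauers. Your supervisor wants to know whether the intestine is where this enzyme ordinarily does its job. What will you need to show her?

In this assay, EGL-3 transgenes aimed at gut, neurons or even muscle all give some rescue, though the main substrates are neuronal. So your gut result alone cannot locate the enzyme's ordinary workplace. Results do vary from lab to lab, and complete rescue from just one cell group is common. Test all three tissues yourself, confirming expression and scoring two or three lines each against non-transgenic siblings. Then try removing native enzyme from each candidate, a reasonable step though unproven here. Until removal supports more, tell her only which transgenes are sufficient.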